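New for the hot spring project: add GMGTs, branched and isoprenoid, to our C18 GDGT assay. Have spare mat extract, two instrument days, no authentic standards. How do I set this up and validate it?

Keep your gradient and add targeted MS/MS, because each GMGT has the same formula as a GDGT with one more ring and may already be in your chromatograms. Target protonated brGMGTs at m/z 1019.9940, 1034.0097 and 1048.0253, and GMGT-0 at 1300.3070, subtracting 2.0157 per ring through at least GMGT-4. Beforehand, try to borrow a characterised extract, your best substitute for standards.

On day one, run concentrated mat extract and look for extra peaks at those masses, checking ammonium and sodium adducts too. Expect isoprenoid GMGTs a few minutes before their unbridged equivalents, but look for brGMGT-1a first in the minute after brGDGT-1a. It may give two peaks, so integrate both if confirmed. This may differ on your gradient or for heavier brGMGTs, so search whole traces before scheduling windows.

Find a collision energy at which ordinary GDGTs clearly lose one alkyl chain. GMGTs should show water and glycerol-related losses without that chain loss. Rule out M+2 peaks from compounds 2 Da lighter, a real risk in ring-rich mats, and flatten the gradient wherever candidates overlap. If the mat lacks brGMGTs, try tropical peat as a positive control.

On day two, run six replicate injections, a five-point dilution series with constant C46 internal standard, and blanks after the strongest sample. Aim for CVs below 15%, linear response and retention matching day one. Set your reporting limit at the lowest level where triplicates stay within 20% CV. If dilution raises the calculated amounts, dilute routinely or add silica cleanup.

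Report putative identities and C46-equivalent amounts, since true recovery and response factors remain unknown.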